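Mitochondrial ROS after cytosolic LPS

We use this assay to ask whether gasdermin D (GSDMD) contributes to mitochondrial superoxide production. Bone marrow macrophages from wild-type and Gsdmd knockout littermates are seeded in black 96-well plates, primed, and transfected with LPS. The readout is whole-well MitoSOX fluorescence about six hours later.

1. Plate each genotype unstimulated and stimulated, with and without 5 mM glycine. Wild-type cells otherwise rupture while knockouts persist, and losing half would hide a twofold difference. Glycine suppresses rupture while leaving GSDMD pores active.
2. Add glycine an hour before transfection and to every later solution, so protection continues through reading.
3. Measure supernatant lactate dehydrogenase (LDH) before staining. Percent release is 100 × (sample − unstimulated)/(fully lysed − unstimulated). Protected wild type must approach the knockout level for a fair comparison. Otherwise, shorten or weaken stimulation.
4. Load 2 µM MitoSOX for 30 minutes at 37°C, wash gently to retain cells, and read at 510/580 nm.
5. Subtract blanks and divide by the matching unstimulated wells to account for baseline differences. Test the genotype × glycine interaction by two-way ANOVA across independent experiments. A wild-type excess emerging with glycine supports a contribution masked by lysis.
6. Confirm comparable cell counts and unchanged baseline fluorescence with glycine. Supporting evidence is limited to infected mouse macrophages, so LPS transfection needs its own validation.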